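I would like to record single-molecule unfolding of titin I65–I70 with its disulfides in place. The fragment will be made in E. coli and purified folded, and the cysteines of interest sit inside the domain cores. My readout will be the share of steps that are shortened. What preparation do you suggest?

Your cysteines are buried, and in this fragment that calls for copper. Even three days in plain peroxide leaves them mostly unpaired.

Incubate the purified protein overnight at room temperature with 0.3% hydrogen peroxide and 1 mM CuCl₂, in buffer lacking reductants and chelators. Most domains will form a bond, though some will not. Afterwards, run size exclusion and check mass and aggregation, as the mixture can damage protein. The recipe is unproven beyond these titin constructs, but it works for yours, so use it on your first batch.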